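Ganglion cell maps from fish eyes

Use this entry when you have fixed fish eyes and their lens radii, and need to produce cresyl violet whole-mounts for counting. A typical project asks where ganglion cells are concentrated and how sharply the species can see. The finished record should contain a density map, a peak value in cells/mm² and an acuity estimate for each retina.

1. Reserve spare eyes, because preparations can fail.
2. Remove vitreous without scraping, revisit the centre and horizontal meridian, and log remnants. Gel can hold tightest there, hiding the densest cells from the stain.
3. Dry the mount overnight in formalin vapour, ganglion side up to expose that layer, and stain it.
4. **Do not count until the meridian is as well stained as the periphery.** Replace mounts that are faint over the likely streak. Otherwise it may look fragmented and peak two to three times too low, despite normal peripheral counts.
5. Sample about 200 sites, targeting a coefficient of error below 0.1, then halve the grid at the peak. This improves precision but cannot recover unstained cells.
6. Include and declare indistinguishable amacrine cells, since blanket corrections can depress the peak.
7. Convert peak density D to cycles/degree with √D/(2a). Here a = arctan(1/f) in degrees, and f is 2.55 times the lens radius in millimetres.
8. Accept separate peaks when clean, evenly stained mounts repeat them. Some are real, and evidence on the artefact's size is slim.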